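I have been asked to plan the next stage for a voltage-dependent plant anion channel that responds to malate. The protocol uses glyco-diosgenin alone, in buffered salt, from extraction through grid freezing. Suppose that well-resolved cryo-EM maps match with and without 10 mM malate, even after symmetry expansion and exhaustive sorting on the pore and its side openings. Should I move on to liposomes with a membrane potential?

There is one circumstance in which I would repurify before taking that step. When Arabidopsis ALMT9 is prepared in detergent containing cholesteryl hemisuccinate (CHS), the additive's succinate sits in malate sites, and the classes look alike with or without ligand. Dropping CHS and sorting carefully recovers unplugged classes in malate with no membrane at all.

Our protocol, though, uses only glyco-diosgenin, which has no succinate group. The protein never meets CHS, so there is none to remove. The sorting would also already have addressed my other concern, a small population that differs only in what fills its pore.

That leaves the membrane and the potential as sensible things to supply, especially for a channel that depends on voltage. Matching maps wouldn't tell me which of them matters, but I don't need that answer to choose the experiment. I'll reconstitute into liposomes, set up a potential and confirm that the vesicles hold it. Then I'll freeze them with and without malate and put both datasets through the same processing.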